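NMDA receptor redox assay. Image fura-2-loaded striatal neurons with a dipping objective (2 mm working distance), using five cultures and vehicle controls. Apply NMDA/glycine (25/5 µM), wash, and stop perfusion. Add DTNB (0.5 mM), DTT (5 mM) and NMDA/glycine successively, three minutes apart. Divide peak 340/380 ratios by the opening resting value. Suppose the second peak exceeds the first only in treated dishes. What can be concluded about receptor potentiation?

Let's start with what the ratio responds to: calcium, but also how much light of each wavelength reaches the cells. With perfusion stopped, DTT meets the DTNB still in the bath and reduces it to about 1 mM TNB. This yellow product peaks near 412 nm and absorbs much more at 380 than at 340 nm.

Our excitation crosses 2 mm of that solution. Taking rough extinction coefficients of 9,000 and 3,000 per molar per centimetre, we get absorbances of 1.8 at 380 nm and 0.6 at 340 nm. That could inflate the ratio roughly tenfold or more, although background will limit it.

Now suppose the receptors are not potentiated at all. We would still see the ratio jump on adding DTT, followed by a larger second peak. Our opening baseline predates the colour, and vehicle dishes never develop it, so neither corrects for it.

We therefore cannot conclude that potentiation occurred. DTT can potentiate NMDA receptors, but filtering alone could explain this result. We should look for a collapse in the 380 nm signal before the second NMDA addition, confirm it with cell-free fura-2, and repeat with washout after each redox reagent and a fresh baseline.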